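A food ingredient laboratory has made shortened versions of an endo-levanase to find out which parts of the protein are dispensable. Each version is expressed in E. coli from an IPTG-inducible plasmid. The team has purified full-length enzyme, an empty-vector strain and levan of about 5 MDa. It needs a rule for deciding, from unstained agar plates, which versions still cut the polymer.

Most people would first look for clear halos, reasoning that smaller molecules scatter less light. That rule assumes that every stage of digestion makes the agar more transparent.

Consider how a zone forms. Enzyme spreads from a spot, so digestion is greatest nearby and falls with distance. Because it cuts within chains, intermediate fragments accumulate before being reduced to small sugars. Agar at this intermediate stage can be cloudier than untouched agar. Fragment aggregation might be responsible, but that is untested.

The likely sequence is therefore unchanged, turbid, then clear. Extensive digestion would give a clear centre with a turbid border, while less digestion would give only turbidity. It follows that either change must count as a candidate positive, and that the products must settle the question. This leads to the procedure.

1. Pour LB agar with 0.5 mM IPTG and 5 g/L levan, dialysed so that existing sugars cannot pass for products.
2. Apply 5 µL of each overnight culture, including the empty-vector strain, and about 20 µg of purified enzyme in 5 µL.
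3. Leave overnight at room temperature, then note turbidity and clearing separately.
4. Sample the gradient with plugs from under the growth, each zone, its border and distant agar. Melt them at 100°C.
5. Transfer 0.5 µL of each to a silica thin-layer plate, adding levan, fructose, sucrose, 1-kestose and nystose lanes.
6. Develop twice under a fume hood with chloroform, methanol and water (90:65:15 by volume).
7. Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and hold at 120°C for 10 minutes.

Whole levan remains at the origin, whereas internal cuts yield a ladder absent from distant and empty-vector plugs. Fructose alone points to exo-cleavage, but extended endo-digestion also yields fructose and disaccharide, so resolve ambiguity with a liquid time course. Rank versions by initial reducing-sugar release.

This reasoning rests on a single enzyme and levan. Test it by chromatography on a pilot plate, and do not assume it holds for other polysaccharides.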